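Rank E. coli strains by a glance at their slime, and you may put the one with the most active capsule genes last. Slime probably reports polymer that has been shed, so cells that hold on to theirs get too little credit.

Mapping a protein's DNA sites with an attached nuclease can also shortchange it. With a short connecting linker there may be no cuts, probably because the nuclease cannot reach, and the protein seems not to bind. Both methods place another event between activity and signal.

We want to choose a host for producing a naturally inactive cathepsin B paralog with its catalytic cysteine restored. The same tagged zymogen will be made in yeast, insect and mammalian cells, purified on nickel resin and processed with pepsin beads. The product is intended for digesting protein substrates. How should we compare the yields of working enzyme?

Counting working molecules usually relies on an intermediary event, and molecules that cannot complete it go uncounted. Here the obvious choices are E-64 titration and probe labeling.

- **The quantity wanted** is capsule expression, DNA binding or, here, proteolysis.
- **The intervening event** is shedding, reaching DNA or reacting with an inhibitor.
- **The loss** is a strong strain, a real binder or a productive host.

Although the evidence covers only one paralog, a restored enzyme can be active despite E-64 resistance and absent DCG-04 labeling, and can degrade itself fast. Compare cleavage rates instead. Make the inactive parent in each host, and find each preparation's activation peak, sampling densely within five minutes. Stop with 10 µM pepstatin A, remove the beads, and immediately assay about 70 nM enzyme with 25 µM Z-Phe-Arg-AMC and 2 mM DTT. Provided that the intact parent and a pepsin-only mock give background rates, rank hosts by initial slope scaled to protein yield, with no requirement for inhibitor sensitivity.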